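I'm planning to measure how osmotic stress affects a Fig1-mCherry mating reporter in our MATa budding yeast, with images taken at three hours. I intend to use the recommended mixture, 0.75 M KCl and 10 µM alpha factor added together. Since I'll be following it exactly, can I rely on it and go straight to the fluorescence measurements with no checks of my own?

No, I still have to count dead cells. This mixture kills about fivefold fewer than the 1 M sorbitol version, which loses about a third in two hours, but some still die and my strain may differ. I could misread them as altered signaling.

I'll stain with 0.01% (w/v) methylene blue before treatment and at two and three hours, scoring blue as dead. Since death can fake red signal, I'll also image unstained, reporter-free cells treated identically. I'll keep the recipe and exclude dead cells independently of mCherry before interpreting anything.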